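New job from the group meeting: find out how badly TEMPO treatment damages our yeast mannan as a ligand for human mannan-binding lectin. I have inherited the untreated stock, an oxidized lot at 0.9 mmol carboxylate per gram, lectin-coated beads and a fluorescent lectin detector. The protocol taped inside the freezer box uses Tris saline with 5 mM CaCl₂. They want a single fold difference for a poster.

One number from that buffer could blame the chemistry for too much. Carboxylated mannan can underperform at 5 mM calcium and partly recover at 30 mM and above, while untreated mannan barely responds. Having far more calcium than carboxylate does not protect me, since the effect need not involve depletion.

So I will make 5, 30 and 100 mM versions and carry each through binding, rinses and detection. Both stocks get halving dilutions from 100 ng/mL to well beneath 3 ng/mL, alongside blanks and wells with more EDTA than calcium.

My fold difference is oxidized dose over untreated dose at equal background-subtracted signal, away from saturation. If it narrows while the untreated curve is steady, the buffer was contributing. The poster gets the value where it first stops narrowing, with the entire series beside it, even if finding that point takes more levels.

The mechanism is uncertain, so I will see whether 75 mM more NaCl at 5 mM calcium mimics 30 mM calcium. Any statement about blood needs a run near 1.2 mM free calcium.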